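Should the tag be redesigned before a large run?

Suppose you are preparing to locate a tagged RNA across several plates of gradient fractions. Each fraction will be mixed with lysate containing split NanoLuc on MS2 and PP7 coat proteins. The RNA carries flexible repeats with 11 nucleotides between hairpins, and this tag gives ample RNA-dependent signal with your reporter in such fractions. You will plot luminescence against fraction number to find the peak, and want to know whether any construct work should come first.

No construct work is needed. Keep the tag.

Spacer length is a known hazard when a rigid junction holds the hairpins that assemble a split reporter. In one such MS2/PP7 scaffold in lysate, split NanoLuc is bright with 3 nucleotides, dark with 11 and partly restored with 21. Anyone building that kind of tag should use the MS2-first, 3-nucleotide M-3-P design or screen a new combination by brightness.

Your spacer happens to be 11 nucleotides too, but your tag is flexible and already gives enough RNA-dependent light with this reporter in these samples. That answers the question a screen would ask. There is no need to calculate angles either, and a brighter tag would not change where the RNA sediments.

Run the assay in the usual way:

1. Prepare enough reporter lysate for all the plates, so that batch differences do not distort the profile.
2. Put a dilution series of tagged RNA on each plate, along with no-RNA wells and your usual negative control.
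3. Add equal volumes of each fraction. Match the blanks and standards to the gradient buffer as closely as practical.
4. Keep the incubation time, temperature and delay after adding substrate the same across plates.
5. Make sure that samples lie on the rising part of the standard curve. Excess RNA can lower a split reporter's signal, so read the fractions around the peak at a second dilution.
6. Subtract the blank, convert light to RNA amount using that plate's standards, and plot the result against fraction number.

If one plate reads unexpectedly low, look at its standards and check the substrate, lysate and RNA integrity, as you would in any luminescence assay. Go ahead with the full run using the flexible tag you have.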